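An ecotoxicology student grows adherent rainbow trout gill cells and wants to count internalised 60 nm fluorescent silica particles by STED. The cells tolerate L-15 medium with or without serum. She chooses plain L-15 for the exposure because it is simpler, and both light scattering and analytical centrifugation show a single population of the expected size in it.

Her exposure lacks serum, and neither sizing test included cells.

1. What could those tests miss? Silica can form micrometre-sized clusters on membranes while remaining dispersed in the liquid.

2. Why would dimming the laser not rescue the count? It relieves detector saturation but hides individual particles, and the clusters still lack minima for segmentation.

3. What should she do? She should expose in 10% serum and image a pilot coverslip, reducing the dose if clusters persist. Success in fish cells is uncertain, so she must see discrete spots before counting.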